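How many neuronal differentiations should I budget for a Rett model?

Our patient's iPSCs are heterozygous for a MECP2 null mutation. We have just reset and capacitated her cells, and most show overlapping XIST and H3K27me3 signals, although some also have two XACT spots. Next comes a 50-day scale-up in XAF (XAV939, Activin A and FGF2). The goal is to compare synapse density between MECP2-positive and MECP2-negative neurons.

Best answer: Carrying Wnt inhibition into scale-up is the intuitive choice, but XAF can leave you without XIST by day 50. If the healthy MECP2 allele reactivates, extra differentiations will not rescue your comparison. Use E8, which slows this erosion, and differentiate early. Evidence across lines is lacking, so check each starting batch for loss of XIST clouds and H3K27me3 domains. Keep cells that retain both, even with two XACT spots, because XACT can outlast inactivation. Confirm that MECP2 is monoallelic in individual cells, then estimate replicate numbers from a pilot.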